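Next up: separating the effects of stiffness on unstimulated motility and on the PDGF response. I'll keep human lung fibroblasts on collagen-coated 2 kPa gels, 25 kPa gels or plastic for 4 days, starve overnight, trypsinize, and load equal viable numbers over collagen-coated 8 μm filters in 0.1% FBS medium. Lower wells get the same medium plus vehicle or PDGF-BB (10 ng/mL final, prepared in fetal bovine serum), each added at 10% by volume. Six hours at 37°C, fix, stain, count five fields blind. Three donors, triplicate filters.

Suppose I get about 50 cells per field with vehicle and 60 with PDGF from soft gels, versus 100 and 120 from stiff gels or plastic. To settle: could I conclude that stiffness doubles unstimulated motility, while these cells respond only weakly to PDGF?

The detail to look at is what your PDGF is dissolved in. A filter assay measures unstimulated movement only if the control has no attractant gradient, and it reveals a PDGF response only if the background leaves room for one. The usual format achieves both with a small addition of growth factor in buffer or dilute albumin. Your carrier is serum, added at 10% by volume, so the PDGF wells and matched vehicle wells will contain about 10% FBS beneath cells in 0.1%.

That is roughly a hundredfold serum gradient, and a standard positive control for fibroblast chemotaxis. Serum supplies lysophosphatidic acid, fibronectin and platelet-derived factors, including PDGF itself. The gradient will soften over six hours, but the lower well will remain a strong stimulus. Your vehicle counts would therefore reflect serum-driven migration, and the extra 20% would show only what PDGF adds to an already stimulated, possibly near-maximal response. If your vehicle is actually serum-free, the baseline is valid, but the PDGF comparison then changes both serum and PDGF.

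You might also wonder whether trypsinization erases the effect of stiffness. Mechanical conditioning can persist well beyond six hours, and a twofold difference on identical filters would itself show that something persisted, so this is not a serious objection.

With serum as the vehicle, you could draw neither conclusion. You could say that stiff conditioning doubles migration toward about 10% serum, and that added PDGF gives a further 1.2-fold increase in each group. Prepare the PDGF in 0.1% FBS medium or dilute BSA, match the vehicle, and keep 0.1% FBS on both sides, with 10% FBS as a separate positive control. I would expect lower baseline counts and a larger fold response to PDGF, while the stiffness effect on unstimulated motility remains to be measured.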